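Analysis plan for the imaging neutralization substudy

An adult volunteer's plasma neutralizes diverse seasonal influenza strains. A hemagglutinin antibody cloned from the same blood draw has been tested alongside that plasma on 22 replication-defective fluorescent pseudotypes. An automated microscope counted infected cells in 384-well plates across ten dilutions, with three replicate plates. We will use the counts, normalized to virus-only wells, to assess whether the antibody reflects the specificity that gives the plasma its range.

Plateau height will decide the primary endpoint. If an antibody saturates while most infected cells remain, it has no IC50, and a true match to plasma could be rejected.

Percent inhibition at concentration c will be modeled as T/[1 + (m/c)^h], estimating plateau T, midpoint m and slope h. Near-complete curves will keep IC50. Several plateaus around or beneath 50% will trigger panel-wide use of absolute IC20, equal to m × [20/(T − 20)]^(1/h). Positive calls will need T above 20 and replicated, dose-dependent inhibition attaining 20% within the series.

This threshold is borrowed from limited HIV-1 evidence and must pass local controls. Across identical pseudotypes and doses, an irrelevant antibody must return no IC20, and weak neutralizers must stay narrow. Otherwise we will lift the threshold above their scatter, blind to plasma titers.

Shared specificity will be supported by overlapping antibody and plasma calls and a strongly negative Spearman correlation of IC20 with ID50, with resistant pseudotypes tied as least sensitive. Confirmation will require reduced plasma activity on already available antibody-resistant epitope variants.

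Tables will show individual maxima and IC20, IC50 and IC80 breadth. We will not claim that an antibody plateauing below 50% protects or produces the plasma ID50 alone.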